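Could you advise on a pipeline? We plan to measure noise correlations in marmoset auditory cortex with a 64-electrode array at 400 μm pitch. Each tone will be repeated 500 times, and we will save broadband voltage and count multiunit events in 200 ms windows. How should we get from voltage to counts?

Most people would worry about noisy correlation estimates, but 500 repeats per tone is ample for a population average. I would think harder about having many detectors in one conducting medium. Any disturbance reaching several of them can be counted by all, and repetition only makes that bias more precise.

On macaque arrays, background voltage left after median subtraction can drive electrodes at your spacing across threshold together, although the waveforms look fine. The evidence is limited, and in marmosets this is only a suspicion. If it holds, you would overestimate how much variability auditory neurons share.

I would therefore whiten across channels before detection. High-pass at 300 Hz, drop dead channels and subtract the median. Compute a ZCA whitening matrix, which keeps each output tied to its electrode, and use it to flag events beyond 3σ. Estimate the covariance again from the unwhitened traces with those events omitted, so that it describes background alone. Apply the new matrix to everything, and try a negative threshold of 6σ, inspecting the waveforms.

To learn whether this matters in your animals, compare coincidences within ±0.5 ms with and without whitening. Chance is roughly the partner's rate times 1 ms. An excess caused by background should largely vanish while most channels keep their rates.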